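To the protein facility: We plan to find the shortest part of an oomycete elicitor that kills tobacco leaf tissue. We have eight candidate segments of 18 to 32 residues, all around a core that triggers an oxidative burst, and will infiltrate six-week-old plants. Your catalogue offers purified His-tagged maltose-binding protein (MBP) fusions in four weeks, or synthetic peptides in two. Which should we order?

Thank you for the details. Your boundary will be set by the first segment that does nothing, so everything rests on a negative from a piece removed from its protein. Such pieces can fail despite having the right sequence, probably through instability or loss of shape, and they can fail in one assay while passing another.

In one fungal elicitor family, a free peptide can trigger the burst without visible death, although the same segment kills as a fusion. That is only grounds for suspicion with an oomycete protein, but if it applies, peptides would make your minimum look too long.

We suggest the fusions, with the carrier left attached. Titrate the full-length protein from about 1 nM to 1.5 µM, then test all eight at one molarity well above its half-maximal dose. Put identically purified MBP and the full-length fusion on every leaf, and score on days two to five in three independent experiments. Please also order the core in both formats, with exactly matching residues. If the free core kills reliably, you can use peptides for later rounds. If only its fusion kills, reserve peptides for the burst and map death with fusions.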